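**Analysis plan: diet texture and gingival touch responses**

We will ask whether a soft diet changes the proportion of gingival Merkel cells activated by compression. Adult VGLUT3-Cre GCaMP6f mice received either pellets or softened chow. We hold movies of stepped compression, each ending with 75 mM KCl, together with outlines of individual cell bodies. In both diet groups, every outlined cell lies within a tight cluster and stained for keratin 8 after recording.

All outlined cells will be treated as Merkel cells. Misattribution would be a concern if the sample included scattered gingival cells labeled by this driver, or unverified Atoh1-CreERT2 label. Both can be largely non-Merkel, and other epithelial cells can give true calcium responses to pressure. Our outlines contain only clustered, keratin 8-positive cells, so no further identity filter is required.

Movies will be motion-corrected and background-subtracted, with defocused frames removed. Each trace will be expressed as (F − F0)/F0, where F0 is the prestimulus mean. An analyst blind to diet will apply a single response criterion, fixed beforehand, and exclude cells that fail to recover after compression.

For each mouse, the outcome will be the number of cells responding to both compression and KCl divided by the number responding to KCl. A low proportion will not disqualify a preparation, since most viable Merkel cells may remain silent during compression. We will report the difference between diets with a confidence interval, treating the mouse as the experimental unit.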